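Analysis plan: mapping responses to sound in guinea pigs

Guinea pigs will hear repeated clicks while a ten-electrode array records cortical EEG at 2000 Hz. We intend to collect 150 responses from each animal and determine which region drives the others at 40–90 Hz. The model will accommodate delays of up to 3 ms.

We will apply a General Linear Kalman Filter to each response separately, using six lags and adaptation constants of 0.02, then average squared partial directed coherence. Fitting responses jointly at this rate with typical constants conceals the driver in whisker-evoked rat EEG, even with excellent model fit.

Whether that extends to guinea pig hearing is unsettled, so we will first try both strategies on recordings with a known source, bootstrapping its outflow advantage over the second-ranked region across animals. Provided their 95% interval stays above zero, separate fits will be our primary analysis.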